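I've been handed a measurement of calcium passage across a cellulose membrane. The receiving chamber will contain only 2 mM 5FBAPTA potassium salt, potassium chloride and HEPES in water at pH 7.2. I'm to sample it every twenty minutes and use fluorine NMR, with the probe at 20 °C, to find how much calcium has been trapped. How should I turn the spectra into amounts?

Adding up peaks gives a true total only if every form of the molecule shows itself, so I should ask what else the chelator could become. In red cells at this temperature, part of its calcium complex gives a line too broad to see, probably because it attaches to hemoglobin. Uptake then reads low, and recovering the missing signal calls for a lysate at 37 °C.

But that requires something large for the complex to attach to. My samples contain salts and a small buffer molecule, with no protein or other cell material. Free and calcium-bound chelator will both tumble rapidly and be visible.

The ordinary analysis will do. I'll record fully relaxed spectra at 20 °C, integrate the free and bound peaks, and multiply bound/(free + bound) by 2 mM. Subtracting the initial value gives the concentration of calcium trapped.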